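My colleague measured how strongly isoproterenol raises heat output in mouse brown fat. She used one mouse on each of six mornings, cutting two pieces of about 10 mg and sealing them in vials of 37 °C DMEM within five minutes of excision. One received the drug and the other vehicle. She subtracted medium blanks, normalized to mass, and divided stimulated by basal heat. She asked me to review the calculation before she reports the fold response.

A fold response comes from two heat readings, and anything that lowers the basal one alone enlarges it. That can happen when explants spend hours on ice waiting for a shared loading time. Brown fat may then lose around half its resting output, despite rewarming, while still reaching its usual stimulated level. Tissue facing such a wait belongs in nutrient-containing DMEM at 37 °C for at most six hours.

Her pieces were sealed in warm medium within five minutes. They were neither stored nor chilled, so her denominator already represents fresh tissue. Her ordinary calculation is the right one, and she can complete it as follows.

1. Confirm from the loading sheet that tissue and medium added up to the same volume in every vial. In a 200 µL fill, a 10 mg piece takes 190 µL of medium.
2. Leave out roughly the first 45 minutes, while the vials equilibrate.
3. Use one analysis window for both treatments on all mornings, ending before the cumulative heat curves level out.
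4. Subtract that morning's blank heat from each tissue reading, and divide by the mass of the piece in grams.
5. Divide the isoproterenol value by the vehicle value from the same mouse. This gives six independent ratios.
6. Take their natural logarithms and calculate the mean and standard deviation, s. With five degrees of freedom, the 95% limits are the mean ± 2.57 × s/√6. Exponentiate the mean and both limits to obtain the geometric mean fold response and its interval.
7. Plot the paired absolute outputs beside the ratios, so that readers can see the variation among animals.

Her methods section should give the time from excision to sealing, the drug concentration and the analysis window. She needs no storage control or repeat experiment, and she can report the result as the response of fresh brown fat explants.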